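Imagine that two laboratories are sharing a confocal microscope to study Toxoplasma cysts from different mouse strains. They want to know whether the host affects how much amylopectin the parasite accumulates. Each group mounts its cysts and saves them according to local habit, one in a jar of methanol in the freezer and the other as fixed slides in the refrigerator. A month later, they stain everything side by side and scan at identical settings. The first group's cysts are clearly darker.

A quick report would credit the mouse strain with a difference that the storage jars could have produced. Cysts fixed and held in methanol at −20 °C give less periodic acid–Schiff fluorescence, whichever microscope collects it. Trends within that set can survive, but you cannot compare its brightness with the other set's.

Why would anyone choose alcohol? They remember that glycogen escapes into water. Amylopectin, however, resembles starch and stays in its granules.

So here is what to write down. Both laboratories collect again, fix for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline, and store in that saline, without fixative, at 4 °C.

On staining day, you wash with tap water three times and oxidize with 0.5% periodic acid for precisely five minutes. Next comes Schiff reagent, protected from light, for precisely ten. Use it at 1:10 in tap water, having checked that against 1:4 and 1:20 for dynamic range. After ten further washes, add fluorescein-conjugated Dolichos lectin to reveal the walls.

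At the confocal, set laser power and gain so that nothing saturates, and leave them alone. Take a red-channel section through the middle of roughly thirty randomly chosen cysts per strain. Begin with 8-bit boundaries at 10, 25 and 50, tune them to the histograms, and lock them. Each band's pixel count divided by the cyst's total is your measurement.

For specificity, pretreat one slide with 10–25 units of amyloglucosidase in citrate buffer, pH 4.6, overnight at room temperature. It should be largely dark beside a slide given only buffer.

Could we just correct the old numbers? We cannot, because the dimming is known only qualitatively and remains unexplained. We also don't know whether methanol is safe after paraformaldehyde, or how long buffered slides keep. Divide one preparation and see whether a month's wait changes it.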